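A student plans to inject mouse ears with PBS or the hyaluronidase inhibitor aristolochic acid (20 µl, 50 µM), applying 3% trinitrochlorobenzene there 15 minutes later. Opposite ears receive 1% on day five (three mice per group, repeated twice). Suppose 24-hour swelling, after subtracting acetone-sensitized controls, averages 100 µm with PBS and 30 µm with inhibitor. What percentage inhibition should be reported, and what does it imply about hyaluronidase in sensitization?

Let's follow a dendritic cell in the injected ear. It experiences a needle wound and a fluid bleb, then hapten arrives 15 minutes later. Over the next day or so it activates and leaves for the lymph node. Five days after dosing, the T cells it primed respond in the other ear.

Could we have poisoned it or kept the hapten away? We injected 1 nmol, about 0.3 µg, which is far below systemically toxic doses and becomes diluted as the bleb drains. Killing enough local cells that quickly is unlikely, and local damage cannot directly reduce swelling in the opposite ear. The PBS ear has the same bleb, and the inhibitor sits beneath the barrier that a large excess of hapten crosses, so reduced penetration is also unlikely.

Our cell may experience more than hyaluronidase inhibition, though. Aristolochic acid also inhibits phospholipase A2, plausibly at this concentration, which limits how firmly we can name the target.

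With backgrounds already subtracted, we report (100 − 30)/100, or 70% inhibition. This indicates impaired sensitization and supports a contribution from hyaluronidase without proving it. Rescue with active hyaluronidase, compared with heat-inactivated enzyme, would strengthen that assignment.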